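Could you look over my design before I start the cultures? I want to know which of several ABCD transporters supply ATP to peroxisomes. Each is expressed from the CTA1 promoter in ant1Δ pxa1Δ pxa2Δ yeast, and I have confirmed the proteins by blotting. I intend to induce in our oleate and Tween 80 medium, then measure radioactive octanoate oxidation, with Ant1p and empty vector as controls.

The change that matters most is to replace that medium with ethanol medium containing neither oleate nor its ester, Tween 80. Oleoyl-CoA made during growth seems to compete with ATP at transporters that handle it well. You could therefore miss ABCD2 or ABCD3 even in washed cells, while Ant1p performed perfectly.

I would proceed as follows.

1. Preculture in selective 0.5% glucose for 24 hours or more.
2. Move every strain into 2% ethanol medium overnight at 28°C. The weaker induction is sufficient for this assay.
3. Incubate washed cells with 10 µM labelled octanoate for an hour without glucose. Sum labelled CO₂ and acid-soluble products, divide by time and cell number, and compare with identically grown empty vector.
4. Supplement parallel cultures with each transporter's preferred fatty acid, meaning oleate for ABCD2 or ABCD3 and 100 µM C22:0 for ABCD1. A reduced gain supports competition, which remains unproven with purified transporters.
5. Confirm hits with peroxisomal ATeam, checking that cytosolic ATP is similar, because oxidation also depends on CoA.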